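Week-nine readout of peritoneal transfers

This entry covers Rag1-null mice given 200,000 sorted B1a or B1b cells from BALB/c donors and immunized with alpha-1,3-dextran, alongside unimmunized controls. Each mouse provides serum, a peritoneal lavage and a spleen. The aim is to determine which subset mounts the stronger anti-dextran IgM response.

1. Keep each animal's samples linked. B1a recipients may now contain both subsets and match B1b recipients in titer, so group means and per-B-cell values can mislead.
2. Select CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative events before applying CD5, so that neither subset is excluded. Set the cutoff with a staining control and intact wild-type cells.
3. Obtain both subset counts for every mouse by multiplying live lavage yield by each fraction of live cells. This matters most, because comparing groups works only if they kept their sorted phenotype.
4. Measure total IgM alongside anti-dextran IgM to recognize failed grafts.
5. Relate anti-dextran IgM to B1a, B1b and total B1 counts with scatterplots and Spearman correlations. Inspect each group, as pooling can create trends. A B1b trend in both suggests CD5-negative responders, unless total B1 performs equally well.
6. Count splenic antibody-secreting cells and stain unimmunized controls, since activation can relocate cells and lower CD5.
7. Recheck composition in each cohort, because the supporting data are few and other groups' experience is mixed.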